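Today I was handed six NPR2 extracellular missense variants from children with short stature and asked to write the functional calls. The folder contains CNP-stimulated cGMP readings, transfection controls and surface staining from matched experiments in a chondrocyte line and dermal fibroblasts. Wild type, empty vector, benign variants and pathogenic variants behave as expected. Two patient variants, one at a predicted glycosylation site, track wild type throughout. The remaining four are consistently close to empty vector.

A normal-looking glycosylation variant makes me check the host, because protein-production lines such as HEK293 EBNA can hide a defect, possibly by helping the receptor fold. These readings, though, come from disease-relevant chondrocytes and unrelated fibroblasts. Neither is a production line, and they agree, so I have no reason to add another host.

I'll correct for transfection, calculate (variant − empty vector)/(wild type − empty vector) for each cell type, and apply the control-based cutoffs as usual. Then I'll report the two as functionally normal and the four as damaging.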